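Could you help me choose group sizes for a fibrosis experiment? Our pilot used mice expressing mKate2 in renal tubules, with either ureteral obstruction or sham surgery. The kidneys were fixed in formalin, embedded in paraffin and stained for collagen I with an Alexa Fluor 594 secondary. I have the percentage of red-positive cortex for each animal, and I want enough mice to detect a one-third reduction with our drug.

Check those percentages before calculating power. mKate2 can stay fluorescent through formalin, paraffin and dewaxing, and Texas Red filters collect it along with Alexa Fluor 594. Your area may be collagen plus bright tubules, minus their overlap. Because tubules fill most of the cortex, the mean could be severalfold too high, exaggerating the absolute reduction you can expect.

First, dewax and rehydrate spare sections and mount them with DAPI alone. Image them beside identically processed reporter-negative kidneys, matching surgery, exposure and display settings. Extra signal filling tubular cells indicates surviving mKate2. The evidence for survival is qualitative and comes from mouse airway, so kidney needs this check.

If the tubules glow, stain fresh sections using Alexa Fluor 647, excited near 640 nm. Choose a threshold that leaves reporter-only sections almost empty in that channel, and verify staining specificity on reporter-negative kidney. Masking tubules in the old images could erase neighboring collagen.

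Then calculate group sizes from the new between-animal standard deviation and one-third of the new obstructed mean.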